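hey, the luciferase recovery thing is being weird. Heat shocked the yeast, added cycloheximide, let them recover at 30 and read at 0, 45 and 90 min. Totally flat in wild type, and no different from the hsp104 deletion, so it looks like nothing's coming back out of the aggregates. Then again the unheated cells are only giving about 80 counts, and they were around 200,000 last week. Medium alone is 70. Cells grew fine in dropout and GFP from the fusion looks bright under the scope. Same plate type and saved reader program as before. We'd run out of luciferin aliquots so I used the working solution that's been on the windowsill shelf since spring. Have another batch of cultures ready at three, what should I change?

Change the luciferin. It degrades with light and time in solution, and months on a windowsill have very likely killed it. Your unheated cells are reading at background while GFP is bright, so the fusion is there but the assay isn't detecting it. The flat curves tell you nothing about recovery yet.

Before three, get D-luciferin powder or borrow a frozen aliquot from a neighboring lab. The potassium or sodium salt dissolves in water, while the free acid needs DMSO or a little base. Make it up to the concentration and buffer that worked last week. If you need a starting point, about 0.5 mM final is reasonable for intact yeast, and acidic buffer helps uptake.

Then test unheated cells with fresh and old solution side by side, plus a medium blank. If fresh substrate brings you back toward 200,000, carry on with the experiment. If it is still at background, check that the reader is reading the right wells, with no emission filter in the way, and that any injector is actually dispensing. Purified luciferase with ATP and magnesium, or someone else's working reporter strain, will separate a reader problem from a cell problem. Should that control glow while yours stay dark, resuspend your cells in fresh glucose medium and aerate them, since the reaction needs ATP and oxygen.

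Don't heat shock the new batch until the unheated cells give a proper signal. If you can't get luciferin today, dilute the cultures so they are in log phase when it arrives.

For the real run, keep the rest of the protocol the same. Read each strain before heating and immediately after, express recovery as a percentage of its own preheat value, and keep the delay between adding substrate and reading constant. Wild type should climb over the 90 minutes while the deletion stays low. Freeze the new stock in foil-wrapped, single-use aliquots, and pour out the windowsill bottle before someone else finds it.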